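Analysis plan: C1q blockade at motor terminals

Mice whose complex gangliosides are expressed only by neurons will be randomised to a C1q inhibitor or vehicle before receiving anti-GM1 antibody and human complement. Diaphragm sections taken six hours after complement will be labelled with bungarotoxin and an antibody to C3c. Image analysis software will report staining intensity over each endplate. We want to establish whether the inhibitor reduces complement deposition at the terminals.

Signal measurement can mislead in this model when the target is neurofilament, which often fragments yet remains stained at six hours. Our target is C3c, and its staining intensity does separate protected from unprotected animals, so the standard analysis applies.

Sections from both groups will be stained together and imaged at identical, non-saturating settings. With treatment masked, we will outline endplates using bungarotoxin and measure background-corrected C3c intensity within each outline. After confirming similar anti-GM1 exposure, we will compare the groups on mean intensity per mouse.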